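At 18 °C, the intact cell receptor CCR5 can prepare for cell fusion without completing it. A shortened version, assisted by a peptide, engages poorly at that temperature and is better held near 27 °C. Borrowing the intact receptor's schedule understates its capacity, probably because it assembles slowly.

Pectate lyases, which break down plant cell walls, pose a similar problem with acidity. Some prefer about pH 4 and others about pH 9, so one buffer can make a powerful enzyme seem inert. The mechanisms differ, but both tests confuse unsuitable conditions with poor ability.

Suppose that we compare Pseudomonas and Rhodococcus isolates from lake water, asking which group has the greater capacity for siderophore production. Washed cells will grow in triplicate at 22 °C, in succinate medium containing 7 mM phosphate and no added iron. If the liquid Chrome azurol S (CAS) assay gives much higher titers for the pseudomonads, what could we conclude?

Two distant groups would be sharing a condition that may suit only one, which would exaggerate or even reverse their true difference. Succinate stands where the holding temperature and buffer stood, and the rhodococci might be wrongly described as poor producers.

We could conclude only that the pseudomonads make more in this medium. Among soil strains, succinate can hide a productive Rhodococcus, and glucose can hide a productive Pseudomonas, so the lake ranking is open to doubt.

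To test it, grow every isolate on 20 mM glucose and on succinate in parallel, adding another substrate where feasible. Compare 70 with 7 mM phosphate in members of both groups, because the reduction can cut titers almost threefold. Dilute full-phosphate supernatants and the medium blank fivefold in water before adding CAS, then compare the groups using each isolate's best titer.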